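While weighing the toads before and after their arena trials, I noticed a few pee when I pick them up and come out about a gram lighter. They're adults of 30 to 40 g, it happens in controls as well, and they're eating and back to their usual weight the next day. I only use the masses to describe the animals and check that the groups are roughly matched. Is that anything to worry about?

No, that's normal. Toads store water in the bladder and often release it when picked up. A gram is only about 3% of their body mass, and yours are feeding and regaining it by the next day. Use the pre-trial masses to describe the animals and compare the groups, let them have water afterwards as usual, and carry on.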